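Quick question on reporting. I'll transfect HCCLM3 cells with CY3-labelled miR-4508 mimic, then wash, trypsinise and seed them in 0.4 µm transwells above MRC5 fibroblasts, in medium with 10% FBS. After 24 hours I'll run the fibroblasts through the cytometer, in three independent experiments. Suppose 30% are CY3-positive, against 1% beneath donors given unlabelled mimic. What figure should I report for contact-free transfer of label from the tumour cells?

The figure depends on whether anything besides label leaving the donors could make the fibroblasts fluoresce. The unlabelled-mimic control covers autofluorescence and any effect of the transfection or the miRNA on it. The 0.4 µm membrane retains whole tumour cells while passing vesicles, proteins and small complexes, so stray donors are not a credible source of a 30% population.

Free CY3-mimic could cross that membrane and reach the fibroblasts unaided. However, naked RNA is large and negatively charged, enters cells poorly, and is exposed to nucleases in 10% FBS. Labelling nearly a third of the cells this way would need a substantial concentration, whereas washing and reseeding remove the bulk of the original dose. Any mimic subsequently released by donors still counts as transfer from them.

The transfection reagent deserves more thought, because it makes RNA stick to cells and plastic as well as enter cells. Reseeding leaves the coated plastic behind, while washing and trypsinisation remove much of the surface material. Some complexes may survive and be shed later, but freely carried-over complexes are unlikely to dominate after these steps. Medium from the final donor suspension, cleared of cells and placed in an insert, would measure that contribution.

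Finally, serum and cellular nucleases can separate CY3 from intact RNA, and the cytometer detects dye-bearing fragments too. This could account for an appreciable share of the signal, but it would alter only a claim about intact miRNA, since the quantity requested is transfer of label.

The figure to report is about 29 percentage points above background: 30% CY3-positive MRC5 cells against 1% in controls after 24 hours, with the spread across the three experiments. It should be described as contact-free transfer of CY3 label, without implying that exosomes carried it or that functional miR-4508 arrived.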